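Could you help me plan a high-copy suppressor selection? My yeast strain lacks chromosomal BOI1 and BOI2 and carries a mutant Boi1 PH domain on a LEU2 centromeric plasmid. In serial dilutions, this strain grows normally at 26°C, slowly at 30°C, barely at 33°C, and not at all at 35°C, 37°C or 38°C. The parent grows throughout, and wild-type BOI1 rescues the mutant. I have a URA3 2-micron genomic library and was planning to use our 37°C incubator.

Go ahead at 37°C. That choice causes trouble when a mutant recovers with extra heat, as some full-length boi1 alleles do, failing at 35°C but growing at 37°C. A heat-induced rise in PI(4,5)P2 is the suspected reason, and such alleles need selection at 35°C. Your dilutions show that growth declines steadily and never returns, and you measured this in the very strain you will use. The standard selection fits.

1. Check the temperature on the shelf that will hold your plates. Start a fresh culture at 26°C.
2. Transform separate portions with the library, the empty vector and wild-type BOI1 in that vector. High-copy CDC42 or CDC24 is worth including as a candidate positive control, although it may not rescue your allele.
3. Plate on medium lacking leucine and uracil. Keep a diluted sample at 26°C to count transformants, and aim to cover the genome several times over.
4. Let the selection plates recover overnight at 26°C, then move them to 37°C. Treat the controls identically.
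5. Inspect after two days and daily for several more. The wild-type control should grow, while the empty vector should give little or nothing. Pick library colonies that stand out from that background.
6. Streak the candidates for single colonies and confirm their growth at 37°C.
7. Recover each library plasmid and transform it into the original mutant. Compare serial dilutions with the empty vector at 26°C and 37°C. This removes candidates that grew because of a chromosomal change or reversion.
8. Sequence the insert ends, set aside clones containing BOI1 or BOI2, and subclone the others to find the responsible gene.

If you later move the mutation into full-length Boi1 or integrate it, repeat the temperature series, because a different construct can behave differently. For the present strain, you already have what you need.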